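How much does a stock's label leave out? Mice sold with the slow retinal degeneration mutation rd6 can also carry rd10, which routine testing misses. Offspring with two copies lose their retinas rapidly, and rd6 gets the blame.

Similarly, the yeast plasmid pESC-LEU carries an overlooked transfer RNA gene. This reportedly hinders incorporation of a cross-linking amino acid, possibly by misreading its codon, so real protein contacts are missed. Both stocks bring something unadvertised into the result.

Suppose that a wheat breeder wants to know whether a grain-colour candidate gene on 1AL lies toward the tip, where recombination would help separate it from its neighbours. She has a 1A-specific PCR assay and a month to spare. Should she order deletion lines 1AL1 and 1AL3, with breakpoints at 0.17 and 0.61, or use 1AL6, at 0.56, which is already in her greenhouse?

Using one line means trusting its label, and whatever else it carries will be credited to the gene. Here the unadvertised extra is distal sequence. A band could make a distal gene seem proximal, and discourage a worthwhile cross.

She should order the pair. For reasons still unconfirmed, 1AL6 retains some markers from the 0.61–1.00 bin, and unlike the plasmid it offers no simple repair. She should run her assay beside several mapped markers, confirming that 1AL1 lacks all those that 1AL3 lacks. Absence from both lines then places the gene beyond 0.61, while presence in 1AL3 places it nearer the centromere.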